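How can two unequal receptors give equal answers? Stimulated T cells accumulate a marker called CD69 until it levels off. At four hours a sensitive receptor is well ahead, but overnight a weak one can catch up. Biology keeps running while we wait, and it can erase the difference we came to measure.

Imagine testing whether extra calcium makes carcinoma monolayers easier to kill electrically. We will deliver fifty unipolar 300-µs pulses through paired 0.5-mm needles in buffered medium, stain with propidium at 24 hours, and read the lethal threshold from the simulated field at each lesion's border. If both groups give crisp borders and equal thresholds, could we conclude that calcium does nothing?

We are again comparing two responses only after a night in which they could converge. The treatments correspond to the receptors, and lesion size to the marker. The mechanism differs, because lesions can shrink, probably through loss of dead cells and regrowth. That inflates thresholds, and if the larger lesion closes further, we could dismiss a real effect. Nor can we simply look immediately, when cells destined to reseal still admit dye.

The electrodes add a problem that T cells couldn't warn us about. From about 100 µs upward, lethal trains can blanket a thin cathode with bubbles, making the simulation unreliable at both needles, however crisp the border.

Before concluding anything, widen the cathode to about 1.2 mm, keep the 0.5-mm anode, and measure the border there. Stain both groups at 2–4 hours. These effects aren't seen consistently across laboratories, so watch your strongest train for gas, and follow separate wells from each group up to 24 hours to find when lesions are largest after resealing.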